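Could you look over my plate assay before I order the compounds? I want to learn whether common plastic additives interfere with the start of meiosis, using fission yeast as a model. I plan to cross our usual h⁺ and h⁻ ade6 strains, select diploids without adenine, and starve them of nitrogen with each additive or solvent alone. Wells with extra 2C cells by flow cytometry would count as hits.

Change the assay strain first. Your cross yields some cells expressing only one mating type, whose expected 2C arrest resembles inhibition, and others that mate and enlarge higher peaks. An additive that merely reduces mating could therefore score as a hit.

Obtain mat1-P and mat1-M parents that both carry the nonswitching H1Δ17 mutation, with natMX linked to one allele and hphMX to the other. Cross them, select on both antibiotics, and start each batch from fresh colonies. Before screening, verify that starved solvent controls activate both map3 and mam1 promoter reporters and sporulate without mating.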